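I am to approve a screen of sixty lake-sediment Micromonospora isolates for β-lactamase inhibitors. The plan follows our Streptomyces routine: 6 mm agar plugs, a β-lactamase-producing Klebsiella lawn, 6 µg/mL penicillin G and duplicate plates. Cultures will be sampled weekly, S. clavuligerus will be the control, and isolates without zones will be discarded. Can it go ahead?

I notice that the only evidence of sensitivity will come from something very easy to detect. A test can register a large signal beautifully and leave a modest one at background, turning "less" into "none". Neuroanatomists meet this when an inherited fluorescent label shows one dense nerve tract but misses another pathway altogether, probably because it is too faint for scattered fibres.

My dense tract would be S. clavuligerus, with its plentiful clavulanic acid. An isolate that only partly inhibits the enzyme would probably leave enough activity to protect the lawn from a small penicillin dose. I could be throwing away real producers.

Among Streptomyces, 6 µg/mL can miss activity that is clear at 60, and a large control zone gives no warning. That rests mainly on one strain, so for Micromonospora it is only a suspicion, though a cheap one to check.

I will ask for matched plates at 0, 6 and 60 µg/mL before anything is discarded. Sterile plugs must give no zone, and if the lawn thins at 60, I will use the highest dose allowing even growth. A zone without penicillin will mean an antibiotic. Any isolate with a zone only at the top dose stays, and its methanol extract goes on to a nitrocefin test of enzyme inhibition.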